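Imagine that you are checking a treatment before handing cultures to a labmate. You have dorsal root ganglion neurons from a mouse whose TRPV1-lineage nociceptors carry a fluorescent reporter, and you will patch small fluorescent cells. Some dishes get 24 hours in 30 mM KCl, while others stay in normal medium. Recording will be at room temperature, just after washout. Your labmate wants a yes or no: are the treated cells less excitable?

Most of you would turn up a current step until the cell fires and compare thresholds. Here, you would be right.

When would that get you into trouble? If you picked small mouse neurons by size alone, a day of KCl would usually leave step rheobase without a clear change. You would need ramps and strong steps to see how much less readily those cells fire.

But look at which cells we are patching. They belong to the TRPV1 lineage, and in that population KCl raises step rheobase along with ramp rheobase. We have also been asked only to detect the loss, and one measure that separates the groups will do that.

So bring each cell to −60 mV, apply 1 s steps, and go up 10 pA at a time. Write down the first current that produces a spike. Do the same in fluorescent control cells from the same preparations, and test whether the treated values are higher. For this check, we go with step rheobase.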